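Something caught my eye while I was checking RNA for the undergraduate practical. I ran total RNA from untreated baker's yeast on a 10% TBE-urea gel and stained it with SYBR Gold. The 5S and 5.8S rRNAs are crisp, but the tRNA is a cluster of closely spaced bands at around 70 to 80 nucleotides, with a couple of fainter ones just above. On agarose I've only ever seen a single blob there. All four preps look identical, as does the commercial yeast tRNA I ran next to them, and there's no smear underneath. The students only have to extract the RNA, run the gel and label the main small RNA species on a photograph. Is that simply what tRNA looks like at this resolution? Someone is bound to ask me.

Yes, that's what good tRNA looks like on a denaturing polyacrylamide gel. Yeast has about 40 kinds, mostly in the low to mid 70s in length, and the gel resolves small differences that agarose merges into one blob. The fainter bands just above are most likely the serine and leucine tRNAs, whose long variable arms take them into the 80s. Crisp rRNAs, no smear and a match to the commercial sample all say your preps are fine.

Have the students label 5.8S rRNA (about 158 nucleotides, sometimes a doublet) and 5S rRNA (about 120), then bracket the whole cluster as tRNA. When someone asks, you can say, "tRNA is a family of molecules of slightly different lengths, and this gel is good enough to separate some of them."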